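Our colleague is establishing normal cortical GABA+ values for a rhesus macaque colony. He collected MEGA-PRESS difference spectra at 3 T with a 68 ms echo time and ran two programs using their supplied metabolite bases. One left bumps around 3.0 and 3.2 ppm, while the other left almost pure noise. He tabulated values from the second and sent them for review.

These reference values may run high and misrank the animals. Macromolecules contribute roughly half the peak, yet neither basis includes them, so the tidy fit may have widened GABA across them and the unrelated 3.2 ppm signal.

He should plot each program's mean GABA component and baseline over the mean spectrum. He should favour a fit whose GABA stops short of 3.2 ppm and whose baseline stays level under 3.0 ppm, even if bumps remain. The evidence comes from humans, so these plots must establish whether his macaque fits behave likewise.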